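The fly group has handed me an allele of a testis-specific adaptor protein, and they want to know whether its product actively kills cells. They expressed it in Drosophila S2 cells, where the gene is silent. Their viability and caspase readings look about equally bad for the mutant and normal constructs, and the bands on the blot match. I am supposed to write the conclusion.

Writing "no added toxicity" could wrongly clear a harmful allele. S2 cells might express a redundant paralog, making extra wild type an overdose. Precedent is slim, so I'll measure paralogs first. If one is abundant, I'll pretreat with control or paralog RNAi, then transfect vector, wild type and mutant into both groups. I'll verify depletion and equal expression, and normalize to each group's vector wells, which must stay healthy. If depletion spares wild-type cells while the mutant still kills, I have support for a toxic gain of function.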